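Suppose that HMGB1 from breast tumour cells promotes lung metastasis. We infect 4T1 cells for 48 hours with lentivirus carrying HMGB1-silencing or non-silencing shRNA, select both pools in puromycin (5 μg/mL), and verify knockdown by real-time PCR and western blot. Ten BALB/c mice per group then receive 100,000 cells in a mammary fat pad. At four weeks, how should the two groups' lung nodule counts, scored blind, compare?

It helps to follow the HMGB1 from transcript to nodule. The shRNA lowers the message, and your western confirms that the cellular protein has fallen. That shrinks the supply available for both secretion and release from dying tumour cells. Before the cells reach the mouse, infection and puromycin could change their division rate or select a subpopulation. However, both pools receive the same treatment, and pooling averages over integration sites. The virus would have to affect one pool much more than the other to mislead you, which is unlikely at comparable doses.

In the fat pad, selection stops, so cells with weak knockdown could gain ground, while host cells continue to supply their own HMGB1. Both would narrow the difference. To erase it, they would have to restore most of the missing protein early enough to drive seeding. Integrated shRNA generally persists over four weeks, and the tumour cells are a major local source, so partial dilution is more likely.

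Some HMGB1 never leaves the nucleus, and losing that fraction could slow primary growth, leaving fewer cells to enter the blood. That would affect how you explain a reduction, but it would still be an effect of tumour HMGB1 and would push in the same direction. Finally, cells that reach the lung count only if they grow into visible nodules. Microscopic deposits are missed in both groups, but 100,000 4T1 cells in BALB/c mice normally give countable nodules by four weeks.

Given your premise, you should see fewer lung nodules in the HMGB1-silenced group than in the non-silencing group, probably a partial reduction with some overlap between mice. Recording primary tumour weight and checking HMGB1 in the excised tumours will show how much of the difference accompanies slower growth and how well the knockdown held.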